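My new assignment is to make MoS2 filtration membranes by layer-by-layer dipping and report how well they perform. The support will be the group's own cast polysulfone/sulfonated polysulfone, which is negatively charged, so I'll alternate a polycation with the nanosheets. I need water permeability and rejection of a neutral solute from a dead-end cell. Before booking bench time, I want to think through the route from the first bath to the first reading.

My instinct is to keep everything wet, protecting the pores and avoiding restacking. But that leaves a film which can partly detach from this support in water, so I could end up characterizing what is left behind. Drying it briefly largely prevents the loss, and that matters most in this plan.

Drying reduces permeability, which guides my choice of polycation. Reduced graphene oxide carrying poly(diallyldimethylammonium chloride), or PrGO, loses only about a fifth. With the polymer alone, the sheets restack, the film densifies and the loss is about double.

I'll use presonicated baths at 0.5 g/L and about pH 7, with 15 minutes per dip and a water rinse after each. For testing, I'll immerse the samples, look for stray film, precompress at 60 psi and read at 40 psi. Flux can't vouch for the coating, so I need the rejection too, and my bare control needs identical drying.

I'm booking time for nine PrGO/MoS2 bilayers, followed by 10 minutes at 60 °C, with the support still slightly moist when it comes out.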